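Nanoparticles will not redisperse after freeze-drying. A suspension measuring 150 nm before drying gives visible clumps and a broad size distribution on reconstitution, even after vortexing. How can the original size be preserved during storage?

Add 5 to 10% w/v sucrose or trehalose after the final wash. Freezing forces particles together, and the sugar keeps them apart in a protective glass. Use water, since salts encourage aggregation.

Freeze shallow fills quickly, keep the product below about minus 35°C during primary drying, and finish at 20°C. Store sealed, dry and cold. Reconstitute to the original volume, wait ten minutes, then swirl and briefly bath sonicate.

Screen sugar levels with a simple freeze and thaw first. Growth at that stage calls for more sugar, fewer particles or about 0.1% poloxamer 188. Growth only after drying, especially with a collapsed cake, suggests the cycle ran too warm.

Failing that, store aliquots in sugar at minus 80°C. Replace the clumped batch if sonication doesn't restore its size.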